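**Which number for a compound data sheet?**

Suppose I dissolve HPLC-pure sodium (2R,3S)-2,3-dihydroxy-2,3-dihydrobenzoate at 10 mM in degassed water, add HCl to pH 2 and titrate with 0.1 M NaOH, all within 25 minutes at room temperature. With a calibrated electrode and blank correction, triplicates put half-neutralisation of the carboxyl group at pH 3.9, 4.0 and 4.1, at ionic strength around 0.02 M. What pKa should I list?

Besides protonating the carboxylate, HCl can catalyse dehydration of this diol to hydroxybenzoic acids. That could go unnoticed, since 3-hydroxybenzoic acid has a pKa near 4.1, while salicylic acid, near 3.0, would pull the result down. Roughly a tenth of the sample would have to become salicylic acid to shift the midpoint by 0.1.

Dehydration, however, proceeds through a cyclohexadienyl cation, which the electron-withdrawing carboxyl group strongly destabilises. This diol should therefore react orders of magnitude more slowly than those from benzene or toluene. Its carboxyl-bearing carbon also has no hydroxyl, so the easy decarboxylative aromatisation of the 1,2-diol isomer is unavailable. Significant loss is unlikely within 25 minutes at room temperature, with only part of that time spent at pH 2.

The excess HCl also consumes titrant, but the blank accounts for that. The resulting NaCl contributes to the ionic strength, which lowers the apparent pKa by roughly 0.06, less than the observed scatter.

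The data sheet should list pKa = 4.0 ± 0.1 (carboxyl group; SD, n = 3), described as an apparent potentiometric value in water at room temperature and ionic strength about 0.02 M.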